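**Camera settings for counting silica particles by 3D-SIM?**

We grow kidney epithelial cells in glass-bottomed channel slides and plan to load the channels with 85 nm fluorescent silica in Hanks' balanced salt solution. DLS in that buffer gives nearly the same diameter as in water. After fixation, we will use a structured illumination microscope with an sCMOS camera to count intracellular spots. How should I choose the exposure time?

**Best answer:** Change the loading solution before tuning the camera. In protein-free buffer, silica can pile up into micrometre-sized masses on cell surfaces, which a cuvette measurement never sees. An exposure long enough for single particles then clips the pixels over those masses and corrupts the reconstruction. A shorter one loses the singles, and the masses still cannot be divided into countable spots.

Dilute your stock just before use into culture medium with 10% fetal bovine serum, starting around 50 µg/mL. Incubate one channel for five hours at 37 °C, wash twice and fix. Examine the cells and nearby glass in the raw frames. If you see broad, bright deposits, lower the dose. Once you have discrete spots, choose an exposure that shows faint ones without saturating bright ones.

This advice comes from limited STED experience with lung cells, and channel height affects delivery, so that test channel matters. Report your result as objects taken up with serum, since SIM cannot separate adjacent 85 nm particles.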